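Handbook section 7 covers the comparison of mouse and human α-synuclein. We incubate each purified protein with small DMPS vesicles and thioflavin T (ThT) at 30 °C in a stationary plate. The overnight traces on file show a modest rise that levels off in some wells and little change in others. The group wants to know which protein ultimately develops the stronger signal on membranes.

1. Book a 600 h pilot and record at least 400 h, using foil-sealed nonbinding plates with 0.01% sodium azide. Slow human variants can idle or pause for 200–300 h, then outshine wild type 50-fold or more, so overnight rankings can reverse. These timings rest on one laboratory's work, and your slowest protein must set the final duration.

2. Hold the human wild-type plateau below 1% of detector range, because saturation mimics completion.

3. Take a starting circular dichroism spectrum, then examine spare wells by circular dichroism and electron microscopy at 200, 400 and 600 h. Structure can change under steady fluorescence.

4. Consider stopping after 400 h only if everything has risen and stayed level for 100 h, a sensible but unvalidated interval. At 600 h, extend the run or label unfinished wells as still rising or not detected.

5. Compare the proteins at several shared times, since their order may change. Verify late rises through fresh preparations, increased β-sheet and visible fibrils.

6. Measure leftover soluble protein if you need yield, because brightness does not supply it.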